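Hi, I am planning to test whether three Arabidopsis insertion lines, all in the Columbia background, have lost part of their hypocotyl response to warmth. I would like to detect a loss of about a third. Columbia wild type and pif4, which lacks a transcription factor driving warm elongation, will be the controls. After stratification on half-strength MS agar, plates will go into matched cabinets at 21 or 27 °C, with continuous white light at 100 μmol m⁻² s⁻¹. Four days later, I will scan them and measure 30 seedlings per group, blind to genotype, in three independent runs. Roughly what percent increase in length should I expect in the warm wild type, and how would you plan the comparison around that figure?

Your percentage will be the extra length at 27 °C divided by the length at 21 °C, so it depends on how much growth your lighting lets warmth release. It is tempting to assume the familiar doubling or tripling, but that usually involves older seedlings, dimmer light, daily darkness or red light.

Warmth promotes elongation largely by weakening phytochrome B and freeing PIF4. Could the absence of night abolish this? Probably not, since the response is strong in continuous red light. White light, however, contains blue, which activates cryptochrome 1 and restrains PIF4 even in the warmth. This comes from my knowledge of Arabidopsis, and it matters because your seedlings would experience that restraint constantly, with only four days to grow. My rough expectation is therefore a 40 percent increase, plausibly 20 to 70 depending on your lamps.

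Consider what the scanner would then see. A 1.5 mm hypocotyl would reach 2.1 mm, and losing a third of that response would remove just 0.2 mm. Assuming a seedling standard deviation of 0.3 mm, the comparison across four groups of 90 has a standard error of about 0.06 mm. That is workable alone, but variation of only 0.1 mm in the effect between runs would make detection unreliable. Blinding prevents bias without reducing this noise, and pif4 could look clearly defective while a partial loss goes unnoticed.

Cabinet and background differences concern me less, since you have matched both. The risk that survives is a compressed response, and I am more confident of that compression than of my exact figure.

So expect about 40 percent as written, and run the comparison in continuous red light at about 50 μmol m⁻² s⁻¹ instead, where I would expect longer hypocotyls and roughly a doubling. Your conclusion will then apply to red light and could miss a defect specific to blue signalling. Confirm the response size and spread first with one run of Columbia and pif4, then proceed with your three runs, testing the genotype by temperature interaction with run as the unit of replication.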